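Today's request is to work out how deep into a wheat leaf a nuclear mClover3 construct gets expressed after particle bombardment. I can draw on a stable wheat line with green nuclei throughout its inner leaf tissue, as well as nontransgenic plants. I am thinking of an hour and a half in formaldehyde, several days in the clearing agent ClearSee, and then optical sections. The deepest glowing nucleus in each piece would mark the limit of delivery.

My depth estimate depends on buried nuclei staying visible. In rice leaf mesophyll, mClover3 is hard to detect after this short fixation and clearing. Should wheat share that problem, I would underestimate delivery.

So I will begin with the stable line, viewing live, fixed-only and cleared pieces beside equally treated nontransgenic ones, at equal depths and settings. Uncleared pieces get a razor scrape just before viewing to reduce scattering. If nuclei stand out at every stage, in centres as well as at cut edges, my preparation stays. If clearing dims them or spares only the edges, I will first try scraping followed by three hours of fixation, then repeat the comparison. I must allow for the layers that scraping removes.

"How much can you count on that rescue," my supervisor asks, "and what if it doesn't work?"

It gives strong mClover3 signal in rice mesophyll, but I cannot promise full preservation there or success in wheat. I will adopt it only if the stable line passes. If it fails, or formaldehyde alone abolishes the signal, I will image the bombarded leaves live.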